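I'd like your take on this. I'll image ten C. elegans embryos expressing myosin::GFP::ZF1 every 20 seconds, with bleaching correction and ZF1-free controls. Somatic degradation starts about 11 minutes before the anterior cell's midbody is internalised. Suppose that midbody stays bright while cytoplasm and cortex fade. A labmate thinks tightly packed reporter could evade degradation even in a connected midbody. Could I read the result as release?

Your labmate's alternative requires nearly all the midbody reporter to stay both inaccessible and immobile while the surrounding pool disappears. Packing could slow removal, but ZF1 recruits a ubiquitin ligase that can clear proteins from assembled structures, and your fading cortex shows that assembled myosin is either accessible or exchanging. The midbody is denser, so that comparison is imperfect. Still, both daughters of the anterior cell are somatic, so a bridge open on either side would face active degradation. I would expect at least progressive dimming, and almost complete protection by packing seems less likely than a membrane barrier.

Engulfment could also protect the reporter, but your timing addresses that. Degradation begins about 11 minutes earlier, giving you roughly 33 frames in which to see loss before uptake.

So yes, if the midbody holds its intensity relative to the ZF1-free controls during that window, while the cortex clearly fades, release before internalisation is the reasonable reading. It indicates that the midbody was sealed off by about the time degradation became effective, without dating the cut itself. To answer your labmate directly, impair abscission, for example by depleting TSG-101, which should make the midbody fade.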